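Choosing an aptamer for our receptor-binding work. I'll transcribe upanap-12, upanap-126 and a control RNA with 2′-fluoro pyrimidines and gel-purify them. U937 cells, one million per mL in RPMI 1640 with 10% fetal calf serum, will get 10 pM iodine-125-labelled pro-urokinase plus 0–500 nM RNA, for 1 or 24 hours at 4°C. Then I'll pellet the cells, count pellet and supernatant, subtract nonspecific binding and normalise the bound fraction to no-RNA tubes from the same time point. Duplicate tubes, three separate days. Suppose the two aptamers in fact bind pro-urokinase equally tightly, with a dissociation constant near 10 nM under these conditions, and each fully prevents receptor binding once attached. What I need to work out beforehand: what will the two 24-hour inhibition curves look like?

Twenty-four hours in 10% serum raises the question of whether one RNA could outlast the other and look like the better blocker. However, serum degrades RNA mainly through RNase A-type enzymes that need the 2′-hydroxyl at pyrimidines, and both aptamers have fluorine there. Incubation at 4°C slows the remaining nucleases considerably and largely stops cellular uptake. Even a twofold shift would require losing about half of one aptamer while sparing the other, which is unlikely under these conditions.

I therefore expect the two 24-hour curves to overlap within experimental error. With only 10 pM pro-urokinase, RNA is in large excess throughout the informative range, so free and added RNA are practically equal. If the cells bind only a modest share of the tracer, normalised binding will be approximately 1/(1 + [RNA]/10 nM). That gives roughly 90% remaining at 1 nM, 50% at 10 nM, 9% at 100 nM and 2% at 500 nM. If the receptors take up a substantial share, their competition will move the midpoint somewhat higher, perhaps to 20 nM, equally for both aptamers.

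On a logarithmic axis, both will be sigmoids with a Hill slope near one, falling almost to zero, while control RNA should stay near 100%. Normalising to the 24-hour no-RNA tubes allows for the extra tracer binding that accumulates with time. On blocking potency, either aptamer will serve equally well.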